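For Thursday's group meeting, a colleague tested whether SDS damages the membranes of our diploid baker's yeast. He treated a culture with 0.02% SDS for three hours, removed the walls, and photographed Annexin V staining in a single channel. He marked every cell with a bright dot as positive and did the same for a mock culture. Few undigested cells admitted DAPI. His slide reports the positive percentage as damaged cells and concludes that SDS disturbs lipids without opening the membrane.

The slide probably counts healthy mothers as damaged, and it may dismiss openings that really occurred. Old division sites expose phosphatidylserine without any stress. With around half the population bearing these bud scars, the background could be tens of percent. Taking away the mock value will miss new wounds on already positive cells and will mislead if SDS changes how many cells are mothers.

The existing photographs have no scar marker, so he should repeat the experiment as follows.

1. Grow fresh SDS and mock cultures for three hours. Soften the walls with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature, stopping while scars are still distinct.
2. Stain for 20 minutes with red Annexin V, add Calcofluor white, and take two-channel stacks spanning each cell.
3. Cross out dots that coincide with chitin rings. Leave dots on compact chitin spots in the count, as injured sites acquire chitin as well. This distinction matters most.
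4. Divide the number of cells with a remaining dot by the number examined, multiply by 100, and compare cultures. Log burst or evenly stained cells separately.
5. Look for mock dots mainly at rings and extra SDS dots at spots. Support for the scar signal is still slim and comes from enzyme-treated cells, so our diploid needs its own check.

His DAPI result is also what quick, calcium-dependent repair would produce. He should set up four tubes of undigested cells in DAPI medium, containing no additive, SDS, 20 mM EGTA, or SDS plus EGTA, and read them after 15 minutes. If repair was hiding wounds, the last tube alone may show a stained majority. EGTA could add sensitivity, so that number should remain supporting evidence.

The revised axis should read "cells with phosphatidylserine exposed outside bud scars."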